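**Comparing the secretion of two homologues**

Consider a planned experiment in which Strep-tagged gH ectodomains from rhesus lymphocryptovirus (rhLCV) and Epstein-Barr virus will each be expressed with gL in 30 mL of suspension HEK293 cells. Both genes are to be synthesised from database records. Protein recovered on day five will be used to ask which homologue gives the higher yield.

Two records for the same rhLCV strain encode different gH proteins. Near position 614, RefSeq NC_006146.1 substitutes five residues for four found in the infectious clone PX501811, and its gH reportedly suffers a severe loss of expression from mammalian constructs. The apparent gap between species may therefore depend on the record chosen. Because overall identity remains high, the difference is easily overlooked. Translate the design, align it with PX501811 and inspect that region directly. Begin the yield comparison with the PX501811 version.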